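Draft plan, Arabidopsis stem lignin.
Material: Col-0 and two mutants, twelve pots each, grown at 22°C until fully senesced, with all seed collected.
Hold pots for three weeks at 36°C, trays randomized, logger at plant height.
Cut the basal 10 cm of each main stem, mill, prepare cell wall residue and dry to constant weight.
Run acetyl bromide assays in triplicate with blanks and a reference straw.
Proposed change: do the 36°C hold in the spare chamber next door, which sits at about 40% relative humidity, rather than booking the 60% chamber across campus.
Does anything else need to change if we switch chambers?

By the time these pots enter the chamber, the plants will be fully senesced and their seed collected. Lignin deposition will have finished during growth at 22°C, so the hold acts on dead stems.

What would drier air ordinarily do at 36°C? In living plants it would raise transpiration, dry the pots faster and add drought stress to heat stress, perhaps differently in mutants with weakened xylem. All of that needs functioning tissue. These stems cannot close stomata, mount a stress response or build more wall, so that route to a genotype difference is closed.

Could the air alter the dead material directly? Stems will settle at a lower water content at 40% humidity than at 60%. That would bias lignin per unit mass if they were weighed straight from the chamber, but the assay uses extracted cell wall residue dried to constant weight, which removes the difference. The temperature is also far too low for appreciable thermal alteration of lignin over three weeks at either humidity.

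Warmth can encourage fungi, which could consume polysaccharides and raise the apparent lignin fraction. However, both humidities are below what mold generally needs on dry straw, and the lower one will dry any damp compost sooner. If anything, the switch reduces that risk.

Does handling change? Drier stems will be somewhat more brittle, but the basal 10 cm is the sturdiest part and is destined for the mill. There is no remaining seed harvest to lose through shattering, and the shorter trip means less jostling. Any small difference in milling would arise from conditions shared by all three genotypes.

That leaves the spare chamber itself, which might have warm spots or an imperfect thermostat. Randomized trays keep position from tracking genotype, and the logger records what the stems actually experience. The blanks and reference straw cover assay variation regardless of where the pots stood.

Nothing else needs to change. Use the chamber next door and run the rest of the plan as drafted.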